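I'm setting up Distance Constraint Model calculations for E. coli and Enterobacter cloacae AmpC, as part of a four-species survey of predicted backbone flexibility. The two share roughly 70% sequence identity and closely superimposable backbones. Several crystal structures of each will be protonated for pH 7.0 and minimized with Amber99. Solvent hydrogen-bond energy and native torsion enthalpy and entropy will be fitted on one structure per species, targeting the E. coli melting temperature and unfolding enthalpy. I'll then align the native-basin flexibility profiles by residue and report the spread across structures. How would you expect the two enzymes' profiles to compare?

The Distance Constraint Model derives flexibility from a network of covalent bonds, hydrogen bonds and torsional constraints. At 70% identity with superimposable backbones, most of that network is shared, so the question is whether preparation could create or erase a difference.

Protonation and minimization do more than tidy the coordinates. They decide which marginal hydrogen bonds and salt bridges exist, and minimization can tighten surface contacts. Active-site groups such as Lys67 and Tyr150 are particularly sensitive to the assigned charge. A few altered bonds can stiffen a loop, but changing the overall profile would require widespread differences among several hundred hydrogen bonds. Identical treatment makes that unlikely, and the spread across structures will expose much of the local sensitivity.

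The crystals also carry an imprint of their ligands and lattice contacts, even after inhibitors and waters are removed. If one species were represented only by complexes, its active-site loops could look artificially rigid. This would affect a few segments and can be checked by comparing ligand-free structures, but it would not rearrange the rigid core.

Finally, fitting both enzymes to the E. coli melting temperature and enthalpy absorbs any real stability difference into the parameters. That prevents conclusions about which enzyme is more stable and may reduce an overall offset in flexibility. However, three global parameters cannot dictate where several hundred residues show peaks and troughs, which still depends on each structure's network.

The two profiles should therefore be closely similar, with rigid helices and central beta sheet, and flexible termini and surface loops at matching positions. Modest differences are most likely around the omega loop, the R2 region and other exposed loops, often comparable to the spread within a species. The result can be reported as conserved predicted backbone flexibility under a common thermodynamic calibration.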